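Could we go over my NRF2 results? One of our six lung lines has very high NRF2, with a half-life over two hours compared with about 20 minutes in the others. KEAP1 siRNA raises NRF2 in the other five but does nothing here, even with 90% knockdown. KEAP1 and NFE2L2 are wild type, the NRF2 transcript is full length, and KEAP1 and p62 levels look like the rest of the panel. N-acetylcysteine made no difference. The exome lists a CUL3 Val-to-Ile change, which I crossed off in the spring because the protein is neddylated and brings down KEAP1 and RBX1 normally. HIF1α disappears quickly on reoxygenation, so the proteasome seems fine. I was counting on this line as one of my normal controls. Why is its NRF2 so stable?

My best bet is the CUL3 variant you crossed off. The siRNA result suggests KEAP1-dependent turnover is already lost, and even a conservative substitution can leave neddylation and partner binding normal while weakening the adaptor's hold on substrate. Whether yours does this to KEAP1 needs testing. It could instead impair ubiquitin transfer, as loss of exon 9 does, or disrupt splicing, so check its allele fraction and sequence the CUL3 cDNA.

First knock down CUL3 across the panel. If the ligase is already inactive here, NRF2 should rise only in the other five. The deciding experiment is to express empty vector or matched levels of wild-type or variant CUL3, ideally after 3' UTR knockdown, then follow NRF2 through a cycloheximide chase at 0, 15, 30, 60 and 120 minutes. In parallel, equalize NRF2 with brief MG132 treatment, immunoprecipitate KEAP1 and compare NRF2 recovered per KEAP1. Less with the variant suggests poor recruitment. Also blot a KEAP1-independent CUL3 substrate, such as WNK1, though it may be spared.

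- If only wild type rescues, the substitution is responsible. Confirm by correcting the endogenous allele.
- If both rescue, suspect splicing or insufficient CUL3, although overexpression can mask a weak allele.
- If neither rescues and other substrates look normal, KEAP1 may be modified by a metabolite such as fumarate, which N-acetylcysteine doesn't exclude. Blot for succination and FH, and restore FH if it is missing.
- If that is also negative, look for competitors such as DPP3 by KEAP1 IP and mass spectrometry, then knock them down.

Whatever the cause, drop this line as a normal control and use the other five.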